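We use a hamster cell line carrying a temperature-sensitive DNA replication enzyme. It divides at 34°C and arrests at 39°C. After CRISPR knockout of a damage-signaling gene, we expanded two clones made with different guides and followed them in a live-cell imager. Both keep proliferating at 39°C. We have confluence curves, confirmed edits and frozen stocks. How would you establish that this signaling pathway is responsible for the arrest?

Heat-sensitive enzymes are often degraded when warmed, so a clone that recovers the enzyme can produce the same growth curve as one that tolerates its loss. Replication defects can also raise mutation rates, and clonal expansion favors healthier variants. Using two guides does not remove that shared selection.

Start by measuring the enzyme. Move wild-type cells, the mutant parent and both imaged clones to 39°C until the parent's enzyme is depleted, then immunoblot with a loading control. Any clone with restored enzyme cannot tell you how cells handle its shortage. Describe its rescue as accompanied by enzyme recovery, and hold off on the pathway conclusion.

Then re-express the knocked-out gene and sequence the conditional allele, since either the knockout or an acquired change could have raised the level. Disrupt another gene specific to the pathway, and test freshly edited populations.

Credit the pathway if the enzyme stays scarce, the fresh and second-gene knockouts rescue, and re-expression restores arrest. Low abundance alone leaves open suppressors that improve activity or bypass the enzyme.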